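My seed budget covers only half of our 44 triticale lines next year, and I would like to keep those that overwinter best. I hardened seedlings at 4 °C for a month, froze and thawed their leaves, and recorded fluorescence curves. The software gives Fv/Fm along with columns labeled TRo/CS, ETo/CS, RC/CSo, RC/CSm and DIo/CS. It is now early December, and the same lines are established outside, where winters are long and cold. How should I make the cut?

Base the decision on your outdoor plots in late winter. Seedlings hardened above zero may give a ranking with little relation to survival. Their photosynthetic membranes may need natural freezing before they mirror whole-plant tolerance, although that explanation is unproven.

1. Wait until around February, when the dormant plants have endured weeks of frost. Gather about ten uninjured leaves per line across replicates, and bag them with ice.
2. In darkness, ramp from 0 to −18 °C at 1.5 °C per hour, hold four hours, and return to 2 °C equally slowly. Measure after 30 dark minutes at room temperature.
3. Using line means, correlate TRo/CS, ETo/CS, RC/CSo and RC/CSm with the dissipation column, DIo/CS. You want four negative coefficients. Anything else suggests that the plants need longer outside, so repeat the collection.
4. Keep the lines scoring highest on those four columns, which are more dependable than Fv/Fm.

The sign check is only a rule of thumb, so freeze whole plants and score their regrowth before dropping a valuable line.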